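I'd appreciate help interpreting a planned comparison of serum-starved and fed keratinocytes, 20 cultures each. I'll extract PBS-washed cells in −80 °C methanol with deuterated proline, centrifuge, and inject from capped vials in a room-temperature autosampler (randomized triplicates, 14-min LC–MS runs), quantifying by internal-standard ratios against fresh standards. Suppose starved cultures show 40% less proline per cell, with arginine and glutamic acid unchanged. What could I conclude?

Your 120 injections will take about 28 hours, so some extracts will wait a day at room temperature. Proline is stable in methanol over that time, the deuterated standard corrects for evaporation and ionization drift, and randomization spreads any remainder across both groups. The wait could not plausibly create a 40% gap. Unchanged arginine and glutamic acid also argue against general leakage or a cell-counting error, which would shift all three together.

Provided the difference is clear across cultures, with injections averaged to give 20 values per group, you can conclude that serum starvation lowers free intracellular proline by about 40% while sparing the other two amino acids.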